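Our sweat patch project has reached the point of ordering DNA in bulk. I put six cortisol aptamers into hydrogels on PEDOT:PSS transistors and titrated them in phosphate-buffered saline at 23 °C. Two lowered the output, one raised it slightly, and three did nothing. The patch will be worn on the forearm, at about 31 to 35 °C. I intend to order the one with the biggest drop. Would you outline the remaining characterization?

Hold the order until you have compared all six at skin temperature, because the ranking at 23 °C may not survive on an arm.

Cortisol is neutral, and your transistor responds to what it does to the DNA layer. If binding compacts the layer, output falls. If binding extends it, output rises. If the aptamer already has its binding shape, output stays put. Warming changes the unbound conformations, so a single sequence can show all three behaviors while still binding cortisol. A fresh baseline on the skin cannot restore a missing response or correct its direction.

1. Mount the devices on a controlled stage and test at 21, 25, 31, 33, 35 and 37 °C. Include artificial sweat, since the medium may also alter the response.
2. At each setting, wait out the drift and step cortisol upward, giving each concentration about 15 minutes. Collect triplicates and include a strand that cannot bind. Judge amplitudes on the same device, because transistors differ.
3. Record the output change S with its sign, and fit S = Smax·c/(K + c) for each temperature. Here c is concentration, Smax is the signed plateau, and K is the apparent dissociation constant.
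4. Count reproducible, dose-dependent rises and falls equally as successes. Eliminate a sequence only if it is flat at every usable temperature.
5. Order one whose response keeps its direction and stays well clear of zero from 31 to 35 °C.
6. Log the patch temperature during wear. Below saturation, use c = K·S/(Smax − S) with parameters measured under matching conditions.

Verify the finalist by nonfaradaic impedance spectroscopy, looking for a capacitance increase wherever output decreases, and the converse. Before describing any rejected sequence as a nonbinder, run titration calorimetry at several temperatures. Few aptamers have been characterized this way, so do not borrow a silent range from another sequence.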